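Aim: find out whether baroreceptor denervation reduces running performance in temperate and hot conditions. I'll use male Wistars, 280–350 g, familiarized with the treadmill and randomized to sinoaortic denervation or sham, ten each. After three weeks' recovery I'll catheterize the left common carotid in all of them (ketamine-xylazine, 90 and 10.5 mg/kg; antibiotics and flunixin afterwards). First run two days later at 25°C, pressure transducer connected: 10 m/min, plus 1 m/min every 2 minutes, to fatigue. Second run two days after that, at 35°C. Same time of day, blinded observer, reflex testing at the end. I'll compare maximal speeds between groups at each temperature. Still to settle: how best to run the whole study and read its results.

Your groups receive the same catheter, but its effects need not cancel. Tying off the left carotid partly unloads a working sinus in shams, whereas denervated rats have already lost that input. This could narrow the difference, but shams retain their aortic and right carotid afferents, so substantial reflex function should remain. Your final reflex test checks this, and a femoral catheter would risk impairing running directly.

Denervated rats might also recover more slowly from anaesthesia and surgery. Two days is short, although workable for a neck catheter. To explain a deficit, recovery would have to differ appreciably between groups, which should show in weight, drinking or gait. Record these and set fitness criteria beforehand.

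Finally, the hot run always comes second, so heat is mixed with practice and recovery. That matters little for comparing groups at each temperature. Counterbalance the order if you also want to claim that heat magnifies the deficit.

I would run the study essentially as planned. Use a fixed fatigue criterion, record running time as well as maximal speed, and monitor core temperature with a humane cutoff, noting any runs it ends. Confirm denervation with phenylephrine and nitroprusside against preset thresholds, and report the group difference with its interval at each temperature. Lower speeds in denervated rats, which I would expect, would show that sinoaortic denervation impairs performance under those conditions. Use that wording, since the operation usually removes carotid chemoreceptor input too.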